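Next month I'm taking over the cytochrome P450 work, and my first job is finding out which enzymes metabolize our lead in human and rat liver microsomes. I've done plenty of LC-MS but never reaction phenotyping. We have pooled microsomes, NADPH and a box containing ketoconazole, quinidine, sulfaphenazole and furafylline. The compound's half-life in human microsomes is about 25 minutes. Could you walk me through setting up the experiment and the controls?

Run a substrate depletion assay with and without each inhibitor, starting with human microsomes. Your 25 minute half-life is well suited to this.

1. Prepare triplicates containing 1 µM compound and 0.5 mg/mL microsomes (or whatever gave that half-life) in 100 mM potassium phosphate, pH 7.4, with 3 mM MgCl2. Match solvent throughout, below 0.5% acetonitrile or 0.1% DMSO.
2. Use 1 µM ketoconazole for CYP3A, 1 µM quinidine for CYP2D6, 10 µM sulfaphenazole for CYP2C9 and 10 µM furafylline for CYP1A2. Higher concentrations lose selectivity.
3. Warm for five minutes at 37 °C and start with 1 mM NADPH. Furafylline is mechanism-based, so preincubate it with microsomes and NADPH for 15 minutes, then start with compound. Give it a matching vehicle control.
4. Sample at 0, 5, 10, 20, 30 and 45 minutes into three volumes of cold acetonitrile with internal standard, then spin and analyze.
5. Include vehicle, no-NADPH and no-microsome controls. Confirm each inhibitor works using midazolam, dextromethorphan, diclofenac and phenacetin, respectively.
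6. Fit the natural log of compound remaining against time. The fractional drop in slope relative to vehicle estimates each enzyme's contribution, although drops under about 20% are hard to distinguish from noise.

Your box misses CYP2B6, CYP2C8 and CYP2C19, so confirm the results with a recombinant panel that includes them. If much clearance remains unexplained, try 1 mM 1-aminobenzotriazole, preincubated with NADPH, as a broad P450 inhibitor. Loss without NADPH points to other enzymes, such as esterases. Following metabolite formation is more sensitive for minor pathways.

For rat, measure the half-life first and record the donors' sex, since P450 expression differs markedly. These inhibitors don't keep their human selectivity in rat, so use recombinant rat enzymes to assign isoforms.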